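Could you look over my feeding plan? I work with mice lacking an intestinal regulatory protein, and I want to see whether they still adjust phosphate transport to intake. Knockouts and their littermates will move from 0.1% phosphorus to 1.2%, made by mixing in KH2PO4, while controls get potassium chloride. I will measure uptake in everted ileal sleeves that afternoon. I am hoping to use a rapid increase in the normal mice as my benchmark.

Match the diets' pH first. Start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram, then adjust this food and the base to pH 7.2, measured in identical water slurries. Balance potassium and sodium too. KH2PO4 alone adds acid that your chloride control lacks, so your benchmark increase might reflect the formulation and vanish with matched food. That explanation is unproven and labs disagree, so check it by feeding normal mice the low, acidic and matched diets side by side. Attribute a rise to phosphate only if it survives pH matching.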